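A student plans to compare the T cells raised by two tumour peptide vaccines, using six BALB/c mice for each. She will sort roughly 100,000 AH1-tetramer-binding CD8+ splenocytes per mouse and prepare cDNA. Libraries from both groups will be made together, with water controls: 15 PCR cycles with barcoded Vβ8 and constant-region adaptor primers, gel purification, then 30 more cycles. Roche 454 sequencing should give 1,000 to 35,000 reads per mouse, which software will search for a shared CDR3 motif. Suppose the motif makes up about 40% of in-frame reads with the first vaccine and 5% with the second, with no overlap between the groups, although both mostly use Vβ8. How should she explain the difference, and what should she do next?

The main question is whether 45 PCR cycles could manufacture this difference. Going from 5% to 40% is about a thirteenfold change in odds. A 6% advantage per cycle could compound to that, although the reactions will probably plateau before all the cycles count. But the advantage would have to favour the motif in one vaccine group only. These are similar-length amplicons, made together with the same primer sites, and both groups mostly use Vβ8. Bias may shift the exact percentages, but it should act similarly in both groups.

Could she run short of templates or reads? Her 100,000 cells should supply at least thousands of receptor cDNAs even with poor recovery, so chance early amplification is unlikely to dominate. At just 1,000 reads, sampling errors are roughly 1.5 percentage points at 40% and 0.7 at 5%, against a 35-point gap. Losing some reads to frame filtering barely changes that.

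The 454 platform also makes homopolymer errors, which could push motif reads out of frame. It would have to remove over 90% of them selectively in the second group, which is implausible for a shared motif on the same platform.

She should conclude that the vaccines most likely expand different clonotypes within the AH1-binding population, with the first favouring receptors bearing this motif. Shared Vβ8 usage is entirely compatible with that, because CDR3 supplies much of the fine specificity. The percentages describe Vβ8 transcripts, so they only approximate cell frequencies, and they do not yet show better tumour recognition. Next she should recover paired alpha and beta chains from single cells, express representative receptors with and without the motif, and compare their responses to titrated AH1, both vaccine peptides and AH1-expressing tumour cells such as CT26. Tumour challenge would then test whether the repertoire difference tracks protection.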